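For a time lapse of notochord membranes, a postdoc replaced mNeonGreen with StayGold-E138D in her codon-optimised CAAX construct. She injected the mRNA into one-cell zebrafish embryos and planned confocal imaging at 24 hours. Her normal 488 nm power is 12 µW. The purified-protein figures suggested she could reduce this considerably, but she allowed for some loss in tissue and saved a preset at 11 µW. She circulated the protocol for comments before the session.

The preset should start near 24 µW. Under these conditions E138D gives about half the signal of mNeonGreen, so 11 µW would leave her with less than half her accustomed intensity. Her allowance was too small because it began from brightness per mature molecule. An embryo's brightness also reflects folding, maturation and persistence, and which of these explains the gap is unsettled.

She need not fear the higher power on account of bleaching, since E138D should still fade more slowly than mNeonGreen. If she can change constructs, mStayGold is preferable because it offers photostability at roughly her original 12 µW. mBaoJin would require its own calibrated increase.

Because these estimates rest on one microscope, and bleaching is less firmly established than brightness, she should settle the value as follows.

1. Prepare E138D and mNeonGreen mRNAs with matching CAAX tags and codon optimisation.
2. Mix each with mScarlet3-CAAX mRNA and deliver about 40 pg of each component at the one-cell stage, so that red fluorescence reports the injected dose.
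3. Using one set of acquisition settings, image roughly 20 day-old embryos per construct in three fields apiece.
4. Remove the laser-off background from both channels and calculate mean green over mean red. Keep one averaged value per embryo, and use Kruskal–Wallis and Dunn's tests to compare constructs.
5. Take B as the mean E138D ratio over the mean mNeonGreen ratio, or 1 if they cannot be distinguished. The required power below saturation is 12 µW divided by B.
6. Inspect the notochord at that power to confirm normal raw intensity and image quality.
7. Run triplicate series of several hundred frames at several powers, scale them to starting intensity, and judge bleaching between series that begin equally bright. Log the power after the objective and the scan area, because quartering the area quadruples average irradiance.

A different stage, fusion, temperature or stable line would need a fresh measurement.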